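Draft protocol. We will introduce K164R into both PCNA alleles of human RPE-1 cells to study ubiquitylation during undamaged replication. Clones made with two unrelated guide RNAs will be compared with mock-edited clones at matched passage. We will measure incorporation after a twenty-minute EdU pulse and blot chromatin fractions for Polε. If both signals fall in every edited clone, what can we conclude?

Comments. Off-target cutting would worry most readers, but unrelated guides are very unlikely to produce the same accident.

What the clones do have in common is a single edit whose selectivity is assumed. When several activities depend on one molecule, disabling one can harm the rest, and the intended target takes all the blame. A frameshift meant to stop a yeast retrotransposon integrating, for example, also removes the integrase protein's separate help with recombination, making failed integration seem costlier than it is.

Your edit could likewise reduce PCNA's competence as a clamp, making ubiquitin appear necessary for normal synthesis. The result would establish only that the allele impairs replication.

Fission yeast gives grounds for caution. There, K164R can slow bulk replication and lower bound Polε without deletion of the ubiquitin ligase Rad18 doing the same, probably because the mutant protein is partly defective. The evidence differs among laboratories, and human cells need their own test.

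1. Knock out RAD18 in both parental and K164R cells, and assay all four genotypes together.
2. Measure PCNA ubiquitylation in denaturing extracts, since other ligases may leave some behind.
3. Attribute a defect to ubiquitylation only if both single mutants show it and the double is no worse. Leave the remainder unassigned until you have excluded residual ubiquitylation in the knockout and loss of SUMOylation in K164R.
4. Examine the knockout for the quieter defects seen in yeast: delayed late regions, less loaded PCNA and more S1-sensitive gaps.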